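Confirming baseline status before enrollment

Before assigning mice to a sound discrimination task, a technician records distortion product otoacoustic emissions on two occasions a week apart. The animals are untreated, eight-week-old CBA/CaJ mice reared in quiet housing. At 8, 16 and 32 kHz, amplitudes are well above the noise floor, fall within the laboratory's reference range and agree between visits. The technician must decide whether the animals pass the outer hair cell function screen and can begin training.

Pass the animals and enroll them as planned. Record the frequencies, stimulus levels, amplitudes and noise floors for each ear, and enter the result as "emissions within the normal range at baseline." Keep the recordings for comparison with any later tests.

Normal emissions call for more caution when they are offered as evidence that cells have survived into old age. Over many months, well-hearing mice can lose a large share of their outer hair cells, beginning at the apex, with little decline in amplitude. Describing survival in those animals requires counts along the cochlea and a young reference group of the same strain.

These mice are eight weeks old. They have had no time to accumulate that loss, and nothing in their strain or history suggests another source of damage. They are the kind of animal that would supply the young reference in an aging experiment. Reproducible emissions within the expected range therefore carry their usual meaning as a functional screen, and there is no reason to sacrifice animals for cell counts before training begins.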